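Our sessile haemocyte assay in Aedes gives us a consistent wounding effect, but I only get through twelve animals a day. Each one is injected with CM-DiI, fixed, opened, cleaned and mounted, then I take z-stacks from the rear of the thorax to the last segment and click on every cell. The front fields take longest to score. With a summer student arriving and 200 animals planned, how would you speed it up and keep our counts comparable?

I'd first see whether you can drop the front fields, where flight muscle torn during dissection takes up CM-DiI and probably slows you down by hiding cells. Reanalyse your existing counts using only segments 2 to 7. If the wounding effect holds with similar precision, fix that region in advance and compare it with the same subset of your old data. If the effect lies anteriorly, image the rear thorax and segment 1 through the dorsal cuticle of the intact, chilled animal before fixing, since trimming muscle damages more fibres. Pilot this on a few animals, and don't pool these counts with your old dissected ones, which probably run lower.

Next, have Fiji or Cellpose propose cells for you to correct, validating against about 20 hand-counted animals from both treatments.

Keep injections and dissections yourself, in batches of four to six with fresh dye, while the student images and scores coded slides. Include both treatments daily and double-score 10% to catch drift. Before starting, run a power calculation, as you may not need 200.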